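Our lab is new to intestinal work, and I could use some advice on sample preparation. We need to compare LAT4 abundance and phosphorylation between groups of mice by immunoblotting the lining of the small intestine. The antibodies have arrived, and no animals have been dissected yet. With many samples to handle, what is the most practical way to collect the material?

Budget time for isolating villi. The usual shortcut, scraping, risks destroying the LAT4 you want to measure, most likely by letting luminal proteases into damaged cells. Wash the opened intestine vigorously three times in PBS free of calcium and magnesium. After a 30-minute rotation in PBS plus 2 mM EDTA, dislodge the villi by inverting in fresh buffer, spin them down, and then lyse. Maintain 0–4°C and include protease and phosphatase inhibitors throughout. This slower route gives usable protein with detectable phosphorylation differences. The evidence is qualitative, so confirm on one test preparation that LAT4 runs at full length.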